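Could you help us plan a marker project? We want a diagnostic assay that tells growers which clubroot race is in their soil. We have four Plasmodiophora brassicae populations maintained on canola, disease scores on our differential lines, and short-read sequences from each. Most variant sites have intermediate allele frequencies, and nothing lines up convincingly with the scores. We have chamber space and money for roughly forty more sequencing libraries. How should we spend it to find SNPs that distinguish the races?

Your sequences and scores both describe mixtures, so you cannot tell which alleles belong to which race. Deeper sequencing of the same samples will not fix that. Spend the money on isolates, each founded by the contents of a single infected root cell.

Although a cell holds thousands of spores, its progeny are usually close to uniform. Expect most pots to become infected, whereas single spores would leave the great majority healthy.

1. Grow each population on susceptible canola at 20°C for about five weeks. Take fresh galls with mature, dense spores before rot starts, and save a portion for parental DNA.
2. Chop them into protoplast buffer containing 1% cellulase and 0.5% pectolyase. Shake gently for 90 minutes in the dark at room temperature.
3. Using an inverted microscope, collect full cells with crisp edges. Discard leaking cells and those with internal divisions, which are clumps.
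4. Move each through clean water drops until no free spores remain visible.
5. Release its spores by gentle vortexing with small beads in 100 µL of water for about 12 minutes. Inoculate one pot of three six-day-old susceptible seedlings, and harvest five weeks later.
6. Screen all isolates at SNPs where the parent shows both alleles, since an occasional isolate stays mixed.
7. Sequence purified spores of the parents and about nine isolates from each to 40× or more. Apply the same filters throughout, retaining mixed calls at depth of at least 10 and minor-allele frequency of at least 5%. Accept isolates with mixed calls at about 1% or less of called SNPs, and re-isolate the others.
8. Assign races on single-gene lines, then look for alleles that track them.

Validate candidate markers on independent isolates, because relatives share many irrelevant SNPs. The isolation method rests on one laboratory's work with Canadian strains, so keep the purity checks even when things look good.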